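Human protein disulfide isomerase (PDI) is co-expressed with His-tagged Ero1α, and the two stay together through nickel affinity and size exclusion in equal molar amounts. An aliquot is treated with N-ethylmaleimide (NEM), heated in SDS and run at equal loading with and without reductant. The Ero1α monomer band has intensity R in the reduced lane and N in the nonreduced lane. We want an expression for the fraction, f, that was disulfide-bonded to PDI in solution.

Most would write f = 1 − N/R. But PDI's resolving cysteine, apparently buried, can escape NEM and cleave the link during unfolding. If a fraction s of links survives, N = R(1 − fs), so

1 − N/R = fs ≤ f.

The gel therefore gives a lower bound, possibly severalfold low, and extra NEM or time won't raise s. To push s toward one, mutate the resolving cysteine, Cys400, to alanine and repeat. Linkage approaching the co-purification ratio implicates cleavage. Report all three values, since mutation can also raise f.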